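Is a fish that survives a bacterial bath immune? In vaccine testing, even unvaccinated young kingfish often survive a brief dip in Photobacterium, yet succumb if the tail has a small cut. Intact skin and mucus probably keep the bacteria out. Apparent resistance can simply mean that an agent never got in.

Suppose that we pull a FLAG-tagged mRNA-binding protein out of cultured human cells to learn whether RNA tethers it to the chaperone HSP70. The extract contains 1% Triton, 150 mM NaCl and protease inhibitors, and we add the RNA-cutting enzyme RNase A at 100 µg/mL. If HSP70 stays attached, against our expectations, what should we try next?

This test also relies on an outside agent reaching something covered, and a covered target can survive however vulnerable it is. The enzyme corresponds to the bacterium, the RNA to the fish's tissues, and the packed RNA–protein particle to its skin. We could therefore dismiss a real RNA tether.

Some of these particles withstand even this much enzyme at 150 mM NaCl, probably through tight packing, but yield in higher salt. Unlike a local cut, though, salt acts everywhere and can separate proteins by itself. So digest at 150, 450 and 600 mM NaCl, with an enzyme-free tube at each concentration, and measure HSP70 relative to the tagged protein. Enzyme-dependent loss that appears only in high salt indicates a sheltered RNA tether. If salt alone removes HSP70, try an intermediate concentration.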